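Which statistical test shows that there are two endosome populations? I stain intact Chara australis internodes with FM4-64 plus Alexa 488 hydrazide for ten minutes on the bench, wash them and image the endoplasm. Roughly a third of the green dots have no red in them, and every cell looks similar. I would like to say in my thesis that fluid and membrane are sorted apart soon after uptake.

No test on those counts can establish sorting, because the staining could produce the same pattern. Both dyes must cross the wall, which probably slows them unequally. Vesicles that pinch off while only one is plentiful will look single-labelled, and this would repeat in every cell.

Change the loading first. Chill the internodes for ten minutes, then keep them on ice for 45 minutes in a mixture of 2 mM Alexa and 10 µM FM4-64. Cold suspends endocytosis while the dyes diffuse inward, so both must be present throughout. Wash ice-cold for ten minutes, confirm that the cytoplasm has no dots, and chase for about 40 minutes at room temperature.

For each cell, calculate double-labelled dots divided by all green dots. Compare this with bench-loaded cells chased equally long. If nearly all green dots now contain red, your second population was probably a staining or detection effect. Otherwise, load longer until overlap levels off, and check red-channel sensitivity. Do run both treatments, since support for the wall mechanism is limited and some sorting may be real.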